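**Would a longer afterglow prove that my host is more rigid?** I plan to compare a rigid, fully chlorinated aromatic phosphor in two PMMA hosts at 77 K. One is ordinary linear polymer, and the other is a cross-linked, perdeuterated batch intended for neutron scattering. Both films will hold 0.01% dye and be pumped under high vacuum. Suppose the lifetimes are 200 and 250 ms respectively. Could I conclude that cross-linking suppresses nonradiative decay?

**Best answer:** Many readers will suspect dye aggregation, but that is unlikely at such low loading.

Convert your lifetimes to rates, 5 and 4 s⁻¹, and notice how little you are trying to explain. All routes out of an excited state contribute to one total. Where that total is small, a seemingly innocent difference in the surroundings can produce an impressive percentage change in lifetime.

Your hosts differ in isotope as well as in cross-linking, and the dye's lack of hydrogen doesn't make that irrelevant. A hydrogen-free fullerene triplet can last about a third longer when its frozen toluene is deuterated, probably because C–D vibrations are worse at accepting electronic energy. That amounts to roughly 1 s⁻¹, the size of your entire effect. Support for it is narrow, and I can only suspect the same in PMMA, but you could be crediting stiffness with something that deuterium did.

Since deuterating the matrix alone may lengthen so slow a decay, you need to remeasure with that variable isolated. Make linear films from ordinary and deuterated PMMA, with identical loading, drying and evacuation. Allow for a lifetime up to 1.4 times the ordinary one, recording at least 1.4 s of decay, and verify that halving the flash rate doesn't alter the fit. Then calculate Δk = 1/τ_H − 1/τ_D. A value near 1 s⁻¹ would account for your result without any help from cross-linking, whereas one near zero would leave your explanation standing. Base the final claim on linear and cross-linked films of the same isotopic composition, and state that composition with each lifetime.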